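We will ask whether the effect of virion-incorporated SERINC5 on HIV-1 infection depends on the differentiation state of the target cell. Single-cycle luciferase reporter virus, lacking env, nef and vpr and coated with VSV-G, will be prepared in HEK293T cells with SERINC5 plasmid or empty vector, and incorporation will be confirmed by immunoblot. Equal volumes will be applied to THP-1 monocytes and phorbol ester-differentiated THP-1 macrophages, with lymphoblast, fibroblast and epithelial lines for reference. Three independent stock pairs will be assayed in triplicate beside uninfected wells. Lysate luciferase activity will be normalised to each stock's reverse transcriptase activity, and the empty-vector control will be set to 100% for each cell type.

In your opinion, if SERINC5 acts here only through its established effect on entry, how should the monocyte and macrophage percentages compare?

Your envelope matters most here. SERINC5's established action is to impair fusion mediated by susceptible HIV-1 Env proteins, and VSV-G-mediated entry is largely resistant. Omitting Nef allows SERINC5 incorporation, but does not make VSV-G sensitive, so a positive immunoblot need not mean inhibition.

I did consider whether missing Vpr or the luciferase readout could create a difference between cell states. Vpr can affect macrophage infection, and differentiation changes both SAMHD1 restriction and reporter expression, so raw counts may differ greatly. However, both stocks lack Vpr and carry the same reporter, and each cell type has its own 100% control, so those effects cancel. To distort the ratio, they would have to act selectively on SERINC5-bearing virus, which would take you beyond your entry-only premise. A macrophage signal close to background would make the ratio unreliable, but VSV-G usually gives ample signal and your uninfected wells will show this.

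I would expect the monocyte and macrophage percentages to be about equal and both near 100%, as should the reference lines. A reproducible drop confined to macrophages would point to something beyond the established entry effect.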